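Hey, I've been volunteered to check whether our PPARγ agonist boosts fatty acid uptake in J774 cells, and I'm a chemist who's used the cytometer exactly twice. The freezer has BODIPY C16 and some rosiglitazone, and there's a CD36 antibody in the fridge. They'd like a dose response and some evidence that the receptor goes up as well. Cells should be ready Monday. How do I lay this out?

Treat for 24 hours, then measure uptake and CD36 on parallel plates, which avoids compensation between them.

- On Monday, seed 100,000 cells per well in two 24-well plates.
- On Tuesday, add six tenfold dilutions of your compound bracketing its expected EC50 (0.1 nM to 10 µM if unknown), vehicle, and 1 µM rosiglitazone as the positive control. Use duplicates, keep DMSO at 0.1% throughout, and leave spare wells for staining controls.
- On Wednesday, give one plate serum-free medium for 30 minutes, then 1 µM BODIPY C16 with 0.1% fatty acid-free BSA for 10 minutes at 37 °C. Wash twice with ice-cold PBS containing 0.5% BSA, scrape gently and keep cold.
- Scrape the other plate, add Fc block, and stain with CD36 antibody for 30 minutes on ice, then wash. Check that it recognizes mouse and is fluorescently labelled.

Add a viability dye, collect 10,000 live single cells, and read BODIPY in the FITC channel. Include unstained cells, an on-ice uptake control, and top-dose compound alone in case it fluoresces. Ask a regular user to help keep the brightest sample on scale.

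Plot background-subtracted median fluorescence relative to vehicle across three independent runs. If even rosiglitazone does nothing, try 48 hours before judging your compound, since J774 cells can respond weakly. If yours works, blocking it with GW9662 would support PPARγ dependence.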